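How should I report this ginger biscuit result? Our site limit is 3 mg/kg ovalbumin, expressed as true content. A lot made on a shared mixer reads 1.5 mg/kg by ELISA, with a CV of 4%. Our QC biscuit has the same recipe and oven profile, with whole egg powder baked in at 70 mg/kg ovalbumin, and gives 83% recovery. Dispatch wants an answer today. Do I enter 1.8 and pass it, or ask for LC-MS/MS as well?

Best answer: Tell dispatch to wait. Your QC biscuit establishes recovery at 70 mg/kg only. Baked egg that is about 80% recoverable at that level may be just 35–40% recoverable near your limit, which would put the lot around 4 mg/kg. Any recovery under 1.5/3, or 50%, fails it. A small CV says nothing about this loss.

Those rough percentages rest on one kit and recipe, so measure yours. Make incurred references, meaning that the egg goes in before baking. Use a diluted premix and aim for 0, 1.5, 3, 6 and 15 mg/kg, calculated as ovalbumin added per kilogram of finished biscuit. Extract them in replicate together with the lot. Plot mean reading against true content, join neighbouring points with straight lines, and read off the lot's content without extending below the lowest reference.

Then verify the curve with a fresh, independent batch at 3 mg/kg. Pass the lot only if its reading is below that batch's by more than your measurement uncertainty.

Routine LC-MS/MS may not help, because its detection limit in food can exceed your specification.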